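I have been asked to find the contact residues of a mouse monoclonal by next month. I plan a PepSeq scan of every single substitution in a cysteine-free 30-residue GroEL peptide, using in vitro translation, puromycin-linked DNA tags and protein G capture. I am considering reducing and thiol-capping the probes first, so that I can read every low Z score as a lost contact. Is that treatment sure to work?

No. Without treatment, I expect an introduced cysteine to lower enrichment even outside the epitope, which could give me false contacts. Disulfides are only one possible cause, and capping would not repair poor translation, so it is just the first thing to try. If I need that signal, I will remove the reagents before adding antibody and run untreated probes alongside. Either way, I will include flanking cysteine controls and call a contact only where several different substitutions agree, never from cysteine alone.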